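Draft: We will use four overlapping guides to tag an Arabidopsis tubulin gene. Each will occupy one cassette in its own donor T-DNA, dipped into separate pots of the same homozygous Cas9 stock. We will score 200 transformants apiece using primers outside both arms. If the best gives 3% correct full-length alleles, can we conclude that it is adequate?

Comments: Unequal Cas9 backgrounds could bias the choice, but all pots share one stock. Four guides might also suggest overdriving, as when an overly concentrated solution grows disordered mineral on enamel, probably by spontaneous precipitation. Stacked onto an efficient guide, cassettes can reduce precise knock-ins severalfold while junction positives persist, although labs differ on this.

That requires several cassettes in one plant. Your constructs carry one each and are never combined, so stacking cannot affect the rate, and 3% is adequate, though an estimate from six events in the best of four constructs is rough and may run high.

1. Transform as drafted.
2. Check each construct's yield by the planned full-length PCR.
3. Keep the best as a single cassette if it gives a few percent.
4. At 3%, allow about 100 transformants in later screens.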